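Add more and more repressor to a T7 promoter in *E. coli*, and gene expression levels off above background. Polymerase possibly gets in before the repressor rebinds newly copied DNA. Models that ignore this floor exaggerate repression.

A chloride channel mutant offers a second case. Its slow gate is supposedly locked open but still closes often, and those closures get wrongly assigned to its fast gate. In each case, a process presumed absent contributes to the measurement.

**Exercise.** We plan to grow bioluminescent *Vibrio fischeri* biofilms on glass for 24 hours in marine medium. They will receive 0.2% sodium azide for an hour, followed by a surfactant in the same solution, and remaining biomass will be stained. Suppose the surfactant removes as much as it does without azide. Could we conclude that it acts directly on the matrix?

**Solution.** The inference treats a suppressed process as a missing one. When suppression is incomplete, its effects get attributed to something else. Azide stands where the repressor and mutation stood, and any departure driven by the cells would be attributed to matrix damage. Direct action is therefore unproven.

In dilute broth, established *Salmonella* biofilms go dark only at about 6% (w/v) azide for two hours, while staying attached. *Vibrio* may differ, so test 0.5–10% with luminescence readings at 15-minute intervals. Handle this highly toxic solid in a hood, and remove azide before adding acid. Maintain the lowest dose that holds the signal at background, and include azide-only and washout groups. Removal despite confirmed suppression would suggest action independent of metabolism. Removal that ceases, then returns after washout, would support a need for active cells.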